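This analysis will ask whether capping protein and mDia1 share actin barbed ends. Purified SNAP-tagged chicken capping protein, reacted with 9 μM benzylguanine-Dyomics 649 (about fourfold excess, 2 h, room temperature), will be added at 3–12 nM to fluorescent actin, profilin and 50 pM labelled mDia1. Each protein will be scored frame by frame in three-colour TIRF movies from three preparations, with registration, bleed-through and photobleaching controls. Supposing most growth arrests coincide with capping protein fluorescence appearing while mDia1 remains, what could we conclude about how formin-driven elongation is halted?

Your inference rests on seeing capping protein arrive as growth stops, so I would first consider how much of it is invisible. A fourfold excess of benzylguanine dye at 9 μM for two hours should take the SNAP reaction close to completion, although some inactive tags or dark dyes will remain. Those molecules would cause arrests without a capping protein signal, lowering the coincidence you measure. They cannot create coincidences, and if most arrests show an arrival, the dark fraction must already be a minority.

The other possibility is chance overlap, with capping protein sticking to the surface near a formin-bearing end. At 3–12 nM some background binding is likely, but it would have to occur at the right spot and in the very frame that growth stops, for most arrests. That is implausible at any background low enough to resolve single molecules, and you can quantify it from neighbouring positions in the same movies. Your registration and bleed-through controls cover the optical alternatives.

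You could conclude that capping protein usually halts mDia1-driven elongation by binding the barbed end while the formin is still there, forming a complex containing both proteins. Formin does not need to dissociate first, so their binding is not mutually exclusive under these conditions. The coincident fraction is probably a slight underestimate. The images would not establish direct contact between the proteins or show which actin subunits each holds.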